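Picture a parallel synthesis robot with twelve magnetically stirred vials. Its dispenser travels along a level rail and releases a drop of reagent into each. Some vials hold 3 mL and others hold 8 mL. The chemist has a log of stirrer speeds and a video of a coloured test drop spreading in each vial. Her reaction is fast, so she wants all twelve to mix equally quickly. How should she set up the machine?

Most of you will reach for the speed control. But notice that the rail is level and the liquid surfaces are not. Changing the fill also changes how far the drop falls.

Can so small a drop matter? At this scale, a few centimetres of free fall can divide the mixing time by something like five to eight. Doubling the rotation divides it by about three to five. We think the falling drop punches into the moving liquid, although that explanation is unproven. And if the liquid is barely circulating, the advantage can be lost altogether. You cannot tune one setting and then tack on a correction for the other.

For each fill, then, she should choose three gaps, measured from the liquid surface, and try each at three speeds. She films four or more indicator drops per combination and times the 95% approach to even colour. My round numbers come from a different vessel, so she trusts her own, wherever differences exceed the scatter. Finally, she programs a gap and a speed for each fill and checks the reaction yield.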